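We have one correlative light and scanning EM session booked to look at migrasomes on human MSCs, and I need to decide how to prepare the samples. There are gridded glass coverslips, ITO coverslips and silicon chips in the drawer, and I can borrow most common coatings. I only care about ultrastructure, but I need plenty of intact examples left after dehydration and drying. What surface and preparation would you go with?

I would use ITO coverslips coated with poly-L-lysine, and critical point drying. ITO is transparent for light microscopy and conductive enough to need very little metal coating. MSCs also form migrasomes when their edges retract without migrating, and poly-L-lysine can give more per cell than fibronectin, probably by anchoring fibres more firmly.

Scratch asymmetric marks for relocation, then coat the conductive side at 5 µg/cm² (0.2 mL of 50 µg/mL covers 2 cm²) and rinse. Seed about 2,000 cells/cm² and allow about 24 hours. The gain may not hold on ITO or beyond bone marrow MSCs, so also coat a pair with 10 µg/mL fibronectin for an hour at 37°C and compare when mapping.

Fix without rinsing by gently adding an equal volume of warm double-strength fixative. Replace it with 2.5% glutaraldehyde in 0.1 M cacodylate for an hour. Stain with fluorescent WGA, avoiding detergent, and map 20 to 30 good cells, checking their whole perimeter, along with your marks.

Postfix in 1% osmium tetroxide for 30 to 60 minutes, rinse, and dehydrate from 30% to 100% ethanol in steps of 5 to 10 minutes. Keep the surface submerged at every exchange, since a passing meniscus tears the fibres. Dry with slow exchanges and venting, ground the top face with silver paint, add 2 to 3 nm of platinum or iridium, and image at 2 to 3 kV.

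Gridded glass with about 5 nm of metal is better if easy relocation matters most, while silicon is excellent if you drop the correlation. HMDS can replace critical point drying, with more risk of collapse. Prepare three or four coverslips and dry them in two batches, so one bad run cannot cost you the session.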